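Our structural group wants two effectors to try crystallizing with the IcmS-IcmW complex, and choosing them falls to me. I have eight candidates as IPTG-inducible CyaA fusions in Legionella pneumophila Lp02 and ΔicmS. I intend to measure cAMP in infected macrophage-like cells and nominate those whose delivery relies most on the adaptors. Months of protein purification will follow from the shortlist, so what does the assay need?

Ordinarily I would grow both strains to post-exponential phase and pick the biggest drops in cAMP, but by stationary phase the mutant has lost DotL that the wild type still has. A drop might then say nothing about that effector's need for IcmSW, and I could send the crystallographers after the wrong protein.

So IPTG goes in during early exponential growth, and I'll collect both strains 2.5 hours later, while my growth curve still puts them in late exponential phase. Infections will last 1 hour. RalF will show me what independence looks like on the day, and SdeA will show dependence. I'll blot for equal fusion levels, subtract the cAMP from a secretion-deficient strain, and express each mutant value as a fraction of wild type.

If RalF misses wild-type export by much, the shortlist waits until I've checked DotL, viability and the strain. If RalF is near one and SdeA is very low, I'll hand over the two candidates with strong wild-type signals and the lowest fractions.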